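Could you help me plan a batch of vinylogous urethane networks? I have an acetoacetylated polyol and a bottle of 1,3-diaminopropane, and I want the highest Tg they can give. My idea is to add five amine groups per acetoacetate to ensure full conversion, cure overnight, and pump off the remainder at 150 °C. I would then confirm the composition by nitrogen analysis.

Cut the feed to 1.0–1.2 amines per acetoacetate. In excess, this diamine often attaches at one end, and the free end probably cyclizes onto its own enamine. The resulting six-membered aminal makes no crosslink and survives pumping, so expect Tg to peak near stoichiometry and then drop.

Locate your maximum with closely spaced feeds from 1 to 2.5. Alongside them, run a long diamine, which should give a plateau. Since the mechanism is unproven, check crosslinking directly by swelling or rubbery modulus. Nitrogen content can look correct even after Tg has fallen.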